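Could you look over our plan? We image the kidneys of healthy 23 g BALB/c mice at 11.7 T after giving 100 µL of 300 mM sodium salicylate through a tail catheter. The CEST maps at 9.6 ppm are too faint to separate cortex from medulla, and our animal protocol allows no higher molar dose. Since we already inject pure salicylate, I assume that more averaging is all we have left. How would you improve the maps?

Try changing the syringe contents to aspirin DL-lysine first. Pure salicylate would be the best you could do only if both compounds reached the kidney equally well, and apparently they do not. Aspirin has no signal at 9.6 ppm, but esterases release salicylate so promptly that little time is lost. You can hope for a steeper rise and about three times the enhancement. Matching that gain by averaging would take roughly nine times as many images.

Get the substitution approved and check tolerability, since it amounts to about 240 mg/kg of aspirin. Make a fresh 98 mg/mL solution in sterile water and inject your usual 100 µL, which keeps the molar dose unchanged.

Take a B0 map and preinjection images, then follow ±9.6 ppm for at least an hour (6 µT, 3-second saturation, 10-second repetition time). Map the increase over baseline in 1 − Mz/M0, where Mz/M0 is the +9.6 ppm signal relative to the unsaturated one. Build your maps from minutes 30–40, when either agent peaks.

The size of the gain is not firmly established, so scan a few mice with each compound before switching.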